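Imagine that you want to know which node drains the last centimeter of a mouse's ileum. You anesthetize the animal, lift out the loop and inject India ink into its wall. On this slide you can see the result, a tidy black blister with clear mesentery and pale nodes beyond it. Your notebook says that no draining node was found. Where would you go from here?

Pictures like this arise when a tracer lodges in tissue without visibly entering lymphatics. India ink does that here even after a perfect injection, and so does graphite. You might reach for 2% Evans or Chicago blue, but those travel too broadly to identify one segment's node. Instead, inject 10 µl of Chinese calligraphy ink beneath the serosa. The spot stays small, and the node blackens in seconds. Why black inks differ is untested, and we have only qualitative observations of single brands. So start with AMI, and verify that yours gives a compact spot and a dark node within a minute.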